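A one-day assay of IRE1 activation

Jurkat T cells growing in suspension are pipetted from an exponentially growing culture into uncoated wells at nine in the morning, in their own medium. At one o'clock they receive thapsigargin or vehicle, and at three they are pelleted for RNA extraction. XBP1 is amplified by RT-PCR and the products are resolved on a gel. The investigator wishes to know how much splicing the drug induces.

Same-day schedules can mislead with adherent cells such as MC3T3-E1, in which attachment and spreading bring on splicing that peaks about 6 hours after plating. Such cells need a day to recover. Jurkat cells in uncoated wells remain suspended and do not spread, so that cause is absent and the schedule can stand. Harvest drug and vehicle wells together, calculate the spliced band's share of the total intensity of both bands, and report the two fractions and their ratio. The vehicle wells serve as the baseline in the usual way.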